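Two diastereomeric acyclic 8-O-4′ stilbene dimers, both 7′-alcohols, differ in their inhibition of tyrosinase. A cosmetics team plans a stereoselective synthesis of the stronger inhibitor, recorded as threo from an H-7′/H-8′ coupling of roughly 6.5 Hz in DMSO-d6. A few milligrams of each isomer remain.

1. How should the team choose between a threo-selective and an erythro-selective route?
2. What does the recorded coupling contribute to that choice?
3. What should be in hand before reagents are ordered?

**Answer 1.** Reassign both inhibitors from their C-7′ and C-8′ shifts before choosing either route. Collect carbon data side by side in one solvent, and establish which signal is which with HSQC and HMBC. If both carbons of the stronger inhibitor sit some 0.5–1 ppm downfield of its partner's, the working target is threo. If both sit upfield, it is erythro.

**Answer 2.** It favors neither route. Erythro dimers of this class also give a little over 6 Hz in DMSO-d6, well above the 3–4 Hz expected from neolignans in chloroform. Trusting the record could therefore commit the team to making the weaker inhibitor. Adding ROE measurements would not expose the error.

**Answer 3.** The team needs proton spectra of the pair in acetone-d6, where the H-8′ doublets should differ by about 1 Hz, with threo the larger at around 7 Hz. Agreement with the carbon ranking supports going ahead, while a conflict leaves the target uncertain. These criteria rest on NMR precedent rather than crystal structures, and they cannot say which enantiomer to make.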